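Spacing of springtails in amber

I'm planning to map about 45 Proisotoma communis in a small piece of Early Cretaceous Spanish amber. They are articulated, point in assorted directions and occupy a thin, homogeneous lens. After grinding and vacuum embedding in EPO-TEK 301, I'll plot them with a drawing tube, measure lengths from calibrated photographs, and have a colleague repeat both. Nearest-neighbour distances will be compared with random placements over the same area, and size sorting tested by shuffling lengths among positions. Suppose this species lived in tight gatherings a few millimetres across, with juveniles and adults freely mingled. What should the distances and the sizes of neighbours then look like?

Let's follow the animals from the living group to our map. They first meet resin, where some escape and the rest stick. Could successive flows stack unrelated victims, or sweep corpses together? To build most of our cluster, that should leave flow boundaries, aligned bodies or broken remains. We have one homogeneous lens with articulated animals pointing various ways, so a single capture with little transport is likelier.

Next the resin hardens, and we grind and embed it. Slight shrinkage barely changes relative positions, and epoxy fills cracks without moving bodies. Drawing discards depth, but a thin lens has little to lose. Tilt shortens some measured lengths, though it shouldn't make neighbours resemble each other.

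What we could leave behind is the empty margin around the group. Roughly, 45 animals in a patch 3 mm across have nearest neighbours 0.2 mm away, centre to centre, against 0.75 mm if scattered over a square centimetre. Even an area twice that of the patch leaves distances about 30% below random. We would lose the contrast if our boundary hugged the gathering, so we should record the lens outline before grinding and randomise within that.

We therefore expect nearest-neighbour distances shorter than random, roughly a few tenths of a millimetre, provided the lens extends beyond the group. Size differences between neighbours should fall within the shuffled distribution, with juveniles beside adults about as often as their numbers predict.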